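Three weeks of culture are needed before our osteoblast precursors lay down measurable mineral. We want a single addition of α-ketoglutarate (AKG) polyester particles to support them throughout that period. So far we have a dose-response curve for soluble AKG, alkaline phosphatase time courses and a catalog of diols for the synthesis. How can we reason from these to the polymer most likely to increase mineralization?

The usual approach matches degradation time to culture length and selects hydrophobic 1,10-decanediol. Its flaw is treating half of the released molecules as inert.

Hydrolyzing n repeat units gives n molecules of AKG and n of diol. The measured response therefore combines the benefit of one with any harm from the other, and becomes negative when harm dominates. Because precursors swallow the particles, local exposure may also exceed the medium's ceiling, which in mM is µg/mL divided by 284 for decanediol or 256 for 1,8-octanediol.

It follows that tolerability comes first. Decanediol particles inhibit differentiation and aggravate stimulated macrophages. Particles of better-tolerated octanediol enhance differentiation and leave macrophages largely unchanged. Condense octanediol with equimolar AKG under vacuum at 120 °C for 36 hours. Smaller, more hydrophilic particles tend to work better still, which further weakens the case for slow hydrolysis.

Diol toxicity is a probable explanation rather than a proven one. Check that alkaline phosphatase and mineral rise above untreated, diol-only and size-matched PLGA wells, and assay macrophage cytokines with and without lipopolysaccharide.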